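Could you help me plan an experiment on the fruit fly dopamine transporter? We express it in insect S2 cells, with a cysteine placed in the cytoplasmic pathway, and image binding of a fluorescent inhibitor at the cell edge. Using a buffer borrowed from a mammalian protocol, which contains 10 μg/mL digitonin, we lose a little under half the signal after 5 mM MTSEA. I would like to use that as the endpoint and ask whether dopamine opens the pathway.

Do not fix that endpoint until you know that digitonin has stopped limiting the reaction. The loss you see is the fraction of transporters modified times the effect on each, and even 5 mM MTSEA can leave many untouched in poorly permeabilized cells. Guidance on doses rests on a narrow base in mammalian cells, so you need to find your own.

1. Keep binding as your readout, since uptake collapses in permeabilized cells. Measure only plasma membrane fluorescence, and subtract what remains with a saturating unlabeled competitor.

2. Set up a grid, and spend most of your effort here. Try 0, 10, 15, 25, 35 and 50 μg/mL digitonin against MTSEA from 1 μM to 5 mM. Treat for five minutes, wash, and image. Divide each value by that of MTSEA-free cells at the same digitonin dose. Do not assume that the larger MTSET would work instead.

3. Select the lowest digitonin dose that gives maximal inhibition while the controls keep a clear rim of specific binding. Extend the series if inhibition is still climbing. Accept a partial endpoint only if it holds steady along both axes of the grid.

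4. Run the parent without the added cysteine at your chosen dose. Some inhibition is tolerable if its rate is far below the mutant's.

5. Convert the midpoint of each curve to a rate constant with k = ln(2)/(t × IC50), where t is 300 seconds and IC50 is molar.

6. Repeat with and without dopamine in buffer containing NaCl. Include dopamine only during modification, then wash all samples into the same assay buffer so that it cannot compete with your probe.

Faster modification with dopamine would suggest a more open cytoplasmic pathway. Space your MTSEA concentrations closely enough to resolve a change of about twofold. Whatever the outcome, lost binding does not show that this residue contacts dopamine.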